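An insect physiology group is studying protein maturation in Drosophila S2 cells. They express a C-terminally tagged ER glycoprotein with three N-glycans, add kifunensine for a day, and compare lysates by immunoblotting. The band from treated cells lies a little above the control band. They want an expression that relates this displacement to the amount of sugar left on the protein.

A band's mass includes glycans and polypeptide, so the observed shift is approximately G + P, where G is the N-glycan change and P is everything else.

Three glycans retaining up to four 162 Da mannoses give G up to 2 kDa. An uncleaved signal sequence gives P around 2–4 kDa. Size therefore cannot reliably separate them.

P need not vanish: overexpressed mammalian EDEM1 can stay shifted without its glycans after extended treatment, perhaps through delayed signal cleavage. Fly proteins need their own check.

Complete PNGase F digestion of both denatured samples eliminates G. On one gel, the digested gap gives P, and G ≈ original gap − P.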